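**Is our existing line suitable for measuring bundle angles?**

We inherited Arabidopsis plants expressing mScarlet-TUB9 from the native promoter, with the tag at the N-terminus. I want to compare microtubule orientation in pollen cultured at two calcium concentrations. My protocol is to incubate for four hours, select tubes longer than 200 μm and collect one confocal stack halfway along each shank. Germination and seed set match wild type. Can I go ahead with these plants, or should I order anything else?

Yes, go ahead. Tagged tubulin becomes a problem when you need to see inside Arabidopsis grains, where it stays mostly diffuse and a LAT52-driven MAP4 microtubule-binding domain is the better label. All your measurements come from established tubes, where N-terminally tagged TUB9 does label filaments, so you have no reason to rebuild the line. Collect stacks with identical settings and measure angles relative to the tube axis. Not every lab gets the same labelling, so check on your first slide that long shank bundles are clearly visible.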